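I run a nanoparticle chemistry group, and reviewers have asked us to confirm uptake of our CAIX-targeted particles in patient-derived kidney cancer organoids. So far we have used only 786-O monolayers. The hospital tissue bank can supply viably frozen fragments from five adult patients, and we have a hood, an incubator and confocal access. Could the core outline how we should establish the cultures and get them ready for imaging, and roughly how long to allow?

Allow about three months, and expect perhaps two or three usable cultures from five patients. Request clear cell cases, since other subtypes often lack CAIX, and confirm consent covers organoids.

1. Thaw one or two cases first. Wash, mince and digest in 1 to 2 mg/mL collagenase with DNase for 20 to 40 minutes at 37°C, keeping small clusters.
2. Plate densely in 30 µL Matrigel domes. A reasonable medium is Advanced DMEM/F12 with HEPES, GlutaMAX, antibiotics, B27, 1.25 mM acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF, 10 µM SB202190 and, for the first week, 10 µM Y-27632. Keep the EGF, which most of these tumours need, but leave out the R-spondin1 and A83-01 in general organoid recipes. Both help normal kidney cells grow, and the tumour cells usually manage without them.
3. Feed every two to three days and split every two to three weeks, aiming to image by passage two or three.
4. Confirm CAIX staining and the tumour's VHL mutation or 3p loss, because normal kidney cells may still take over in this medium.
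5. Release intact organoids with cold recovery solution, since Matrigel traps particles. Dose in suspension at your 786-O concentration for 1, 4 and 24 hours, with untargeted particles and excess free ligand as controls.
6. Wash, add membrane and nuclear stains, and collect z-stacks in glass-bottomed dishes. Organoids under about 100 µm image best.

If expansion fails, use tumour clusters cultured for a few days. Established biobank organoids, if available, could save you a month or more.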